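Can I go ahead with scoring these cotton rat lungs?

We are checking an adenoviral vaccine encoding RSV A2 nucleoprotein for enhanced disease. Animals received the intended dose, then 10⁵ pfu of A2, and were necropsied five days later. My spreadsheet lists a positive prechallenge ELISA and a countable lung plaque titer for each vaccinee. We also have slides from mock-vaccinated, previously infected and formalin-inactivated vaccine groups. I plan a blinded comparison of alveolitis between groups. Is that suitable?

Yes, score them as planned. Matched challenge becomes a problem when a vaccine protects so well that virtually no seropositive animal has lung virus. That happens with potent A2-based Ad26 prefusion F vaccines. Extra A2 does little there, so one pairs a subgroup B challenge with doses that only just induce antibodies.

Your spreadsheet shows that every vaccinee had antibodies before challenge and infectious lung virus afterward. You already have the animals that such a redesign would seek, at the dose you intend to use. Changing strain or diluting the vaccine to obtain them would waste animals.

Have the pathologist read coded slides. Establish first that formalin-inactivated vaccine gave significantly higher alveolitis scores than mock vaccination and prior infection, showing that the experiment could detect enhancement. Then compare your candidate with each of the three, using a test suited to ordinal scores and allowing for multiple comparisons. All your vaccinees share the same antibody and infection status, so they can be analyzed together. Report titers beside the scores, and avoid treating a good result as proof of safety in infants.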